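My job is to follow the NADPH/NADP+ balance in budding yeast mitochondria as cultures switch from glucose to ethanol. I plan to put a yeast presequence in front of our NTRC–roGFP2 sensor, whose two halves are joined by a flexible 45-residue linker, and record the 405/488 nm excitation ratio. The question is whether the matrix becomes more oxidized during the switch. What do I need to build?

I should build the 30-residue linker version and check where it goes. The 45-residue sensor expresses in the cytosol but fails to accumulate in human mitochondria or plant chloroplasts, probably because import fails. The shorter one reaches both and responds essentially the same to NADPH in vitro. Yeast is a different host, so I'll image both versions against a mitochondrial marker, keeping the vector and presequence identical. Otherwise I could mistake cytosolic fluorescence for a matrix reading. If targeting fails, I'll try shortening further before changing the linker's composition or the presequence.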